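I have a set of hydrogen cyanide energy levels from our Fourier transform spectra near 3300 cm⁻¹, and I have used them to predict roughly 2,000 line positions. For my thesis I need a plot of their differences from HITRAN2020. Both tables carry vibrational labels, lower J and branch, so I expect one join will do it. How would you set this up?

Audit HITRAN's branches before joining. Many lines of the main isotopologue have sound positions, intensities and lower states but incorrect P/Q/R letters, so your join would pair different transitions. Match HITRAN to its parent list using exact lower-state assignment, wavenumber within 0.005 cm⁻¹ and consistently scaled intensity within a factor of two. Ignore branch, upper J and upper parity. Count the disagreements, since your region's rate needs checking. Resolve each by finding the trusted upper level at lower energy plus wavenumber, and fix the branch and parity. Finally, join on those labels without any wavenumber cutoff.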